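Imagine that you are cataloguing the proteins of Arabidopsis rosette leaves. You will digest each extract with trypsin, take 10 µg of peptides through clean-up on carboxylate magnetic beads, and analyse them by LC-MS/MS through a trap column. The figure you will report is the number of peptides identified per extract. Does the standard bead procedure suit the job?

It does, and I want you to see how we decide. This clean-up, called SP2, has a weakness with very small samples. Give it 10 or 250 nanograms of Arabidopsis digest and you identify fewer peptides than if you had left the digest alone. At that scale, on a trap column, you would add 0.01–0.1% mixed-length polyethylene glycol beforehand, and you would come out ahead of even the unprocessed material.

Now look at the units in our leaf project. We are putting ten micrograms onto the beads, forty times the larger of those amounts. With that much peptide, plain SP2 is enough for identification counts. Polyethylene glycol would still raise the signal, but it would not lengthen the list, and the length of the list is what we are reporting. We would be sending some residual polymer into the LC system with nothing to show for it in our result.

So bind your peptides in acetonitrile, wash, elute and inject, exactly as the standard procedure says.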